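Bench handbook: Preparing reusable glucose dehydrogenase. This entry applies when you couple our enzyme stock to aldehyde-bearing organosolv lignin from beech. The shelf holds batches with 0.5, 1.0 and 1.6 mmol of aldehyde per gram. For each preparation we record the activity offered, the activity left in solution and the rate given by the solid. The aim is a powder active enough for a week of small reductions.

1. Begin with the 1.6 mmol/g batch. Sparse aldehydes seem gentler, but exposed lignin probably harms enzymes more than extra bonds do.
2. Quench a portion with sodium borohydride, wash it and add enzyme. Substantial uptake reveals noncovalent adsorption.
3. Compare batches by activity per gram of washed powder, at matched loading and time. Complete binding can hide inactivation, and the density trend has little evidence behind it.
4. If activity is poor and the quenched portion binds strongly, coat the carrier with polyethyleneimine, because a hydrophilic layer helps shield the enzyme.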